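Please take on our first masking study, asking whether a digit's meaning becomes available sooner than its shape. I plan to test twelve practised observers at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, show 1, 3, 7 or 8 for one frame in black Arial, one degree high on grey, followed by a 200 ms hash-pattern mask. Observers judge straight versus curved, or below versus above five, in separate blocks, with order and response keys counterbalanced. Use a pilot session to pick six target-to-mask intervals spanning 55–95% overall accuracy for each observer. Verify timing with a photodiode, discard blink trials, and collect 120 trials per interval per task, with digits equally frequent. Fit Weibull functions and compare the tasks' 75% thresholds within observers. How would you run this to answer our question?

Picture what remains visible of each digit once the mask arrives, because that determines both thresholds.

The display itself looks sound. Frames last about seven milliseconds, the photodiode verifies timing, and gamma correction controls contrast. The categories are also neatly crossed, with one straight and one curved digit on each side of five, so curvature alone cannot give away magnitude.

The hash pattern, though, does more than interrupt processing. It is made of straight strokes, which can camouflage 1 and 7 while leaving the curves of 3 and 8 distinctive. Observers could then solve the shape task by reporting whether they glimpsed any curve. For magnitude, they must still separate 1 from 7 and 3 from 8, using details that the mask's bars can hide or imitate. We could get a threshold difference that belongs to this mask and changes with another. Equal digit frequencies would not cancel it, and overall accuracy would conceal it.

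Practice also has a side effect. With only four fixed images, observers can learn which key goes with each shape and stop consulting numerical meaning altogether. Counterbalancing keys does not prevent that. Moreover, a masking threshold tells us how much uninterrupted viewing a decision needs, while processing can continue after the mask appears. Even a lower magnitude threshold would therefore not establish that meaning arrives first.

I would keep the timing and fitting procedure and make two changes. First, build fresh masks on each trial from scrambled straight and curved fragments of these digits, piloted to obscure all four comparably. Second, add an equally practised arbitrary grouping, 1 and 8 versus 3 and 7, which needs similar visual discrimination but has no simple numerical rule. If magnitude does no better than that, we have no evidence of a benefit from meaning. I am fairly confident that the original design risks mistaking visibility for processing order, and even the revised study would compare the viewing time required rather than when meaning emerges.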